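A protein fragment fused to fluorescent mCherry gathers at a bacterium's poles, and a quick reader decides that the fragment finds its way unaided. But with a strictly monomeric tag it can stay dispersed. Probably mCherry clings weakly to itself, providing the pairing that the fragment needs.

Tags can take abilities away, too. Some proteins that bacteria inject into host cells travel poorly with a reporter enzyme on one particular end, possibly because it covers a signal. In both cases, the marker helps determine the behaviour being measured.

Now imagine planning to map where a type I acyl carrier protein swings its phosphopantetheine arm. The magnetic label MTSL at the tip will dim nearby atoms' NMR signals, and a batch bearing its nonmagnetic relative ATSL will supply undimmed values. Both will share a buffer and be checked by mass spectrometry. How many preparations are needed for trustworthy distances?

Before counting, notice that the comparison swaps one marker for another, and each may stick to different things. Like mCherry, ATSL probably adds a contact, here between arm and protein. If a reference signal consequently splits and only one part is measured, the dimming is understated and the distance overstated. More preparations would only tighten the error bars around the wrong value.

Although the evidence comes from a single protein, ATSL can restrict the arm to two long-lived states, doubling the signals that matter most while mass spectrometry sees one species. So let each MTSL preparation provide its own reference. Measure it, quench the label with fivefold excess ascorbic acid for two hours at 25 °C, check the pH and signal recovery, and measure again. Use the scatter among those pairs to decide how many you need.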